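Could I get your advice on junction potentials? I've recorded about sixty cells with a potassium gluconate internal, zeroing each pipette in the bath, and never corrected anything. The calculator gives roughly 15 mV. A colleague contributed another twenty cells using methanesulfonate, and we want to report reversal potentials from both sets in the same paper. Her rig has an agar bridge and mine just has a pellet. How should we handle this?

Correct each dataset with its own junction potential, which is fine to do after the fact. For whole-cell recordings, subtract it from the recorded voltage, so with your 15 mV a reversal at −70 mV becomes −85 mV. Calculate your colleague's value from her exact internal and bath recipes at her recording temperature. Potassium methanesulfonate usually gives around 10 mV, but check first that she hasn't already corrected it in the amplifier or software.

The bridge and pellet need no separate correction if the bath stayed the same, because their steady offsets were removed at zeroing. If you changed bath chloride while recording, your pellet's potential shifted, by about 18 mV for a halving, and those data need a further correction. A 3 M KCl bridge largely avoids this.

To check the calculated values, zero a pipette in current clamp with internal in the bath, then switch to external, using a fresh 3 M KCl reference. The size of the shift is your junction potential.

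Compare the corrected sets before pooling, and keep them separate if the internals differ in the concentrations of permeant ions. In the methods, give both solutions and both corrections, and state that all reported voltages are corrected.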